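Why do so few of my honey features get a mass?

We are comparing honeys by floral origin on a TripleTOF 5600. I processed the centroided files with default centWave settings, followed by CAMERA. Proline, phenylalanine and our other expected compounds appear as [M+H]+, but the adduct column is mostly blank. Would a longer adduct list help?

Extra rules cannot match ions that were never picked. CAMERA needs two related ions, and centWave's default prefilter drops traces lacking three scans at intensity 100 or more. On your instrument, that can remove most adducts and fragments while sparing [M+H]+.

Rerun with `prefilter = c(0, 0)`. Lowering `snthresh` won't rescue them, because it acts later. Use `groupFWHM`, and relax or skip `groupCorr` if it splits true pairs. The evidence comes from few samples, so find your known compounds' companions in the raw spectra and check which settings preserve them.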